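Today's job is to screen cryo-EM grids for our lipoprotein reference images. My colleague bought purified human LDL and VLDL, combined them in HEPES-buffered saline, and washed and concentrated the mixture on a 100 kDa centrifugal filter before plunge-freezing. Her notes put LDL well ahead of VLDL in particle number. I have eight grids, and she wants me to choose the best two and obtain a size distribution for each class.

What went onto the filter was purified lipoprotein in buffer. Had it been whole plasma, retained immunoglobulins, fibrinogen and albumin would obscure LDL even after washing, and I could call it only putative. This mixture has no such protein load, so I can screen normally.

I will choose two grids with thin vitreous ice and distinct, well-separated particles of both classes, expecting plenty of LDL at 18–25 nm and fewer VLDL at 30–80 nm. Then I will pick both, check a subset by eye and plot their diameters. If LDL is missing, I will troubleshoot the grid or imaging.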